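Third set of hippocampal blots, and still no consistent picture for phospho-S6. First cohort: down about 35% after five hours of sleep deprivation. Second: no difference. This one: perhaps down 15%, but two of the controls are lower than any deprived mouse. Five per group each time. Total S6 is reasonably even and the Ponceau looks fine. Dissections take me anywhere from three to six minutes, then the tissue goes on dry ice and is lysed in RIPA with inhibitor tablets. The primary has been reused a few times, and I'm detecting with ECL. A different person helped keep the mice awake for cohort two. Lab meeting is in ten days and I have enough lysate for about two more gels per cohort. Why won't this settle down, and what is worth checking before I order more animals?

My best bet is that real variation in phospho-S6 is swamping a modest effect. It follows recent feeding, arousal and stress, and changes quickly after death, so three to six minutes of dissection matters. With five per group, drops of 35%, zero and 15% are all compatible with a true fall of around 15 to 20%. Blot variability comes next, and the different helper last.

First, plot the existing values against dissection time and kill order, if recorded, looking especially at those two low controls. Check that your tablets inhibit phosphatases, since many cover only proteases.

Then run one gel per cohort with fresh primary in 5% BSA, groups interleaved, 10 to 20 micrograms per lane and a shared pool at half, normal and double loading to check linearity. Use fluorescence or unsaturated digital ECL, and normalise to total S6. Keep the antibody site consistent, remembering that Ser240/244 reports mTORC1 more specifically than Ser235/236.

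If the mice change rank, the blotting is at fault, so use the remaining gels as replicates. If ranks hold, the variation is in the samples and more blots won't help. For lab meeting, show every mouse and analyse all 30 with cohort as a blocking factor.

Size any new cohort from that variance, alternate groups at collection, record food intake and dissect ice-cold to a fixed time. Deprived mice can eat extra or lose weight despite free chow, which might shift phospho-S6. This varies between labs, so also check body weight against the same hour on two baseline days.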